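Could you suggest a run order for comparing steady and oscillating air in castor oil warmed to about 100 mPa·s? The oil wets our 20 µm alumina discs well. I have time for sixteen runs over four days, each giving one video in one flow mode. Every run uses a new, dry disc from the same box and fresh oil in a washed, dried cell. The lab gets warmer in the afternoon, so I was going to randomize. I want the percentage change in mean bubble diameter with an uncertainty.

Go ahead and randomize. Order becomes a problem when a diffuser that has experienced oscillation in a viscous, wetting liquid is then used for a steady reading. Liquid probably drawn into its pores keeps the bubbles small, so all steady readings would have to come first. Your runs each begin with a new disc, fresh oil and a dry cell, which leaves no route for one run to alter the next. Temperature and differences between discs are your real concerns, and randomization suits both.

1. Assign two steady and two oscillating runs to each day. Put one of each in the morning and one of each in the afternoon, tossing a coin for the order within each pair. Pick discs from the box at random.
2. Choose the oscillator settings beforehand and hold them fixed. Keep oil depth, lighting and camera position constant, and photograph a scale in the plane of the bubbles.
3. Bring each fill to the same temperature and log it, because the viscosity of castor oil changes steeply as it warms.
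4. Start the assigned mode and adjust the air to the same mean flow, measured at the cell outlet. Wait for bubble size to level off, then film for a fixed duration.
5. Process all videos with identical settings and calculate one number-mean diameter per run. You have eight independent values per mode, however many bubbles you count.
6. Average those values to get S for steady air and O for oscillating air. The percentage reduction is 100 × (1 − O/S).
7. Calculate the steady-minus-oscillating difference within each of the eight pairs. Its 95% confidence interval is the mean difference ± 2.365 × s/√8, where s is the standard deviation of the differences. Dividing the limits by S and multiplying by 100 gives an approximate interval for the percentage.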